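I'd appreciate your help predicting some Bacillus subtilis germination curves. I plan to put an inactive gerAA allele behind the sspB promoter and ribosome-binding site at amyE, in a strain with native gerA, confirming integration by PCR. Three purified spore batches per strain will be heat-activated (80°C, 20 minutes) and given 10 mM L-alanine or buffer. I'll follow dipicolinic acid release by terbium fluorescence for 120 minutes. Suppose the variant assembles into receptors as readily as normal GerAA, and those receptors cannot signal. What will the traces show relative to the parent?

The outcome depends on how much variant GerAA competes with the native subunit. Both sspB and gerA are expressed in the forespore under sigma G, so the two proteins appear in the same compartment at about the same time. However, sspB drives an abundant spore protein, whereas gerA is weakly expressed. GerAB and GerAC remain at native levels and limit the number of complete receptors.

With equal assembly efficiency, a rough tenfold excess of variant would leave only about 9% of GerAA positions occupied by normal protein. Because receptors are oligomeric, the fraction containing only normal subunits would be smaller still.

One concern is that PCR confirms integration without confirming protein production. To hide competition, though, the construct would have to yield much less protein than the weak native locus. That is unlikely with this promoter and ribosome-binding site, given that the variant assembles normally. Degradation of unpartnered subunits would not restore signalling, since native and variant proteins compete for the same partners.

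Excess GerAA might also impair germination regardless of its sequence. To account for the result, it would have to disable most receptors or disrupt DPA release on its own, and nothing given suggests that. The stated assembly of inactive receptors already predicts a large defect. A matching construct expressing wild-type GerAA would help establish the mechanism, but does not change the prediction.

The traces should therefore show strong dominant-negative inhibition. With L-alanine, the parent should rise within minutes and approach a plateau in roughly 30 to 60 minutes. The variant strain should stay near baseline or rise slowly, ending far below the parent at 120 minutes, with the residual release depending on the actual expression ratio. Buffer traces should remain essentially flat for both strains across all three batches.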